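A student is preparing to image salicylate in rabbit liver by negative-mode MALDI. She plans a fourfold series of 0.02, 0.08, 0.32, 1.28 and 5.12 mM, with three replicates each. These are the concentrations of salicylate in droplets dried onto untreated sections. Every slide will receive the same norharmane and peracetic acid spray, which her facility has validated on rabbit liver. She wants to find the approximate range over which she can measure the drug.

Question 1. When are fourfold steps risky in this kind of imaging?

They are risky when varying peracetic acid in the matrix. It alters crystallization and helps only near 5 mM, so wide steps can miss the gain.

Question 2. Does that apply to her series?

It does not. She varies only the analyte, under a fixed, validated coating. Signal should rise with amount and eventually flatten.

Question 3. How should she proceed?

She should run the series as planned, include a blank, and plot response against amount to find the usable range.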